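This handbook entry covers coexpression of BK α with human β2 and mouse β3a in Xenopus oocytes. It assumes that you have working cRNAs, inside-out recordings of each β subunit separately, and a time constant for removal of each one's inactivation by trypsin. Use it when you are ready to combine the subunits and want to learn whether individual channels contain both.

Most people first inject equal amounts and assume equal incorporation. Expect that to give essentially β2 currents, even though β3a is potent alone and inactivates faster.

1. Give β3a in 4-, 8-, 12- and 24-fold excess over β2, keeping β2:α near 1:1. You must offset a β2 advantage of about fourfold or more.
2. Use one oocyte batch and stocks prepared side by side, so that a single correction holds.
3. Convert injected amounts into the effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is that advantage. Fits to raw ratios may not converge.
4. Digest patches to completion with pulses of 0.05 mg/ml trypsin, because steady current must be normalized to its final value.
5. Calculate a = exp(−t/τ2) and b = exp(−t/τ3) from your controls. Their difference separates random mixing, [1 − pa − (1 − p)b]^4, from segregation, p(1 − a)^4 + (1 − p)(1 − b)^4.
6. Fit each model across all mixes with only s free, and compare residuals. Letting s vary between mixes could conceal a wrong model.
7. Retitrate for any new subunit, species or host cell, because the cause of the bias is unknown.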